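A hasty reader takes two negative chromatin immunoprecipitation studies as proof that a protein doesn't bind a gene. But this antibody-based method can miss occupied sites near transcription starts, possibly because other proteins obstruct it, and both studies tend to miss the same ones. Repetition preserves a method's weakness.

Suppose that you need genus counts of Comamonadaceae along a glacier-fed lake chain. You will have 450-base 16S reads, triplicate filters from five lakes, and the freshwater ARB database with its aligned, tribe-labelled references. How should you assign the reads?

Here too, every analysis could pass through one fallible step and emerge with the same mistake. The reference alignment corresponds to the antibody capture, and a second tree algorithm to the second study. The danger this time is overcounting *Limnohabitans*, because curated alignments and labels can confuse close genera, and Lhab-A2 apparently includes *Polaromonas* relatives.

1. Export references spanning each candidate tribe.
2. Add near-full-length cultured sequences from all neighbouring genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*.
3. Remove gaps and realign references and reads together with MAFFT.
4. Build trees at full length and trimmed to your region, and compare with the original alignment's trees.
5. If a tribe splits, see which part your reads join.
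6. Name a genus only where support holds across lengths after realignment. Otherwise report family and database label.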